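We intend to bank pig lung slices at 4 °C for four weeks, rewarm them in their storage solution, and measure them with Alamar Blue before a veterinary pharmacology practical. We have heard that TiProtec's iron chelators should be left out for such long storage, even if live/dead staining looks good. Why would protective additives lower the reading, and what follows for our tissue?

In human peritumor lung slices stored cold for three to four weeks and rewarmed in their storage solution, the chelators lower Alamar Blue activity, roughly fivefold at four weeks. The cause is unsettled, but a procedure follows from how the signal is made.

Fluorescence appears as cells reduce the dye, so it depends on both the number of living cells and the reducing activity of each. Live/dead staining depends on esterase activity and intact membranes. Two slices can therefore stain alike while reducing dye at very different rates.

Respiratory enzymes need iron, so weeks of chelation might deplete iron the cells require. Alternatively, chelators present during rewarming or the assay might suppress dye reduction reversibly. Omission raises the reading just after rewarming either way, although in the second case it might not give better tissue.

For pig lung, treat the penalty as a possibility. Because chelators protect many cell types from cold injury, dropping them could have a cost, which calls for a comparison.

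1. Rest punches from the same animal overnight in culture medium, and measure baseline activity as in step 5.
2. Assign triplicates to three groups: no deferoxamine or LK 614, complete TiProtec, and complete TiProtec washed out before rewarming. Washout is an untested remedy aimed at reversible suppression.
3. Store each punch for four weeks at 4 °C in 500 µL with 1% penicillin/streptomycin, without changes.
4. Wash the third group into chelator-free solution, then rewarm all groups for 3 h at 37 °C.
5. At the time the practical would begin, shake each punch individually in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue for 2 h at 37 °C. Read fluorescence at 560/590 nm.
6. Calculate retained activity as (stored reading − blank)/(baseline reading − baseline blank).

If pig lung behaves like human lung, expect the chelator-free group to exceed the complete group. Bank your slices under the most active condition, keeping the chelators if results are similar.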